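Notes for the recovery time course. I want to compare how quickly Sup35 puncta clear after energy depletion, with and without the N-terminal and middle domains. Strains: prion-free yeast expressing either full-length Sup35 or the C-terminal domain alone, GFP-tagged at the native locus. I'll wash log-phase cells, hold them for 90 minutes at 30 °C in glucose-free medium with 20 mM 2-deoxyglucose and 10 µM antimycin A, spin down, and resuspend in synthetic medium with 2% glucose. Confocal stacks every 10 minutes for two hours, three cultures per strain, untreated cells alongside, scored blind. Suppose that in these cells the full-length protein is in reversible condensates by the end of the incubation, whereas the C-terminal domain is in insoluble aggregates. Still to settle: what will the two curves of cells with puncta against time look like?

The two inhibitors drain ATP, proton pumping stops, and the cytosol acidifies. Washing them out and restoring glucose allows glycolysis to restart, so ATP and pH should recover over minutes to tens of minutes. Reversible condensates dissolve once those conditions return. Insoluble aggregates must instead be taken apart by chaperones such as Hsp104 and Hsp70, degraded, or left behind in mother cells during division, all of which are slower.

Might the C-terminal domain aggregate only with this particular way of acidifying cells? That would matter for a claim about low pH in general. Here, though, the comparison is recovery from energy depletion, both strains get the same treatment, and the starting states are those reached at the end of that treatment. What another method would do cannot alter these curves.

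Both curves should therefore start high and then separate. The full-length curve should drop steeply towards the untreated baseline, roughly within the first 10 to 60 minutes, as fluorescence becomes diffuse again. The first few frames may capture most of that fall. The C-terminal curve should show a plateau or a slow decline, with many cells probably still positive at two hours, since a cell counts as positive until its last punctum disappears. Untreated cells should stay near their own low baselines.

I'll plot each culture separately and compare times to half clearance, recording “over 120 minutes” if the C-terminal strain never gets there.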